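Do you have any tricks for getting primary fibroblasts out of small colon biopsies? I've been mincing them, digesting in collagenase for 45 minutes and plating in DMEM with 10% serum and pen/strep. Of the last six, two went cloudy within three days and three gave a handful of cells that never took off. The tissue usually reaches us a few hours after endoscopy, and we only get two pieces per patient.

I would switch to explant culture and wash much more thoroughly. You probably have two problems: gut organisms that survive pen/strep, and too few viable cells plated too sparsely after digestion.

- Give endoscopy tubes of cold medium with antibiotics, so the biopsies go straight in and travel on ice. A few hours is fine that way.
- Wash five or six times in 10 ml of PBS with antibiotics, shaking and moving the tissue to a fresh tube each time.
- Add Primocin at 100 µg/ml to the transport and culture media, or supplement your pen/strep with gentamicin at 50 µg/ml and amphotericin B at 0.25 to 1 µg/ml. Withdraw the extras after about two weeks.
- Cut the tissue into 1 mm pieces with a scalpel and press them onto scratched plastic in a 12-well plate. Keep each biopsy in its own well so one contamination doesn't cost you the patient.
- Let the pieces attach for 15 to 20 minutes without drying out, then barely cover them with DMEM containing 20% serum. Floating pieces won't grow, so pin stubborn ones under a sterile coverslip. FGF2 at 5 ng/ml helps slow starters.
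- Leave the plate still for three or four days, checking for cloudiness, then feed gently twice a week. Expect outgrowth in one to two weeks, and allow four before giving up.

Passage once the outgrowths are dense, splitting no more than 1:2. Epithelial cells usually disappear within a couple of passages, and the explants can be replated for a second crop.

If explants disappoint, strip the epithelium with 1 to 2 mM EDTA in calcium-free HBSS for 20 minutes at 37°C, rinse, and digest in 1 mg/ml collagenase for 30 minutes. Plate everything in one coated well of a 24-well plate without straining, because the undigested fragments hold many of the fibroblasts. Trying one biopsy each way will quickly show which suits your samples. Test for mycoplasma before freezing early stocks.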